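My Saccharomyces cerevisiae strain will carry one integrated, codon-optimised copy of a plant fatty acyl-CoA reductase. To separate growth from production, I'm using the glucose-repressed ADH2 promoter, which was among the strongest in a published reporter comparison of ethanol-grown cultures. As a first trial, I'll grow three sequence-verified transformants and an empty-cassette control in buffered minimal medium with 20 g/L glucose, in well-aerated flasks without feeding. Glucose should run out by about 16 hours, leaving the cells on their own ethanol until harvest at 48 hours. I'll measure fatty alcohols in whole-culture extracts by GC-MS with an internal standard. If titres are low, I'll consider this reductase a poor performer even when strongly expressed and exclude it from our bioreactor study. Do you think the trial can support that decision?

A low titre has to mean that plenty of reductase had a fair chance to make product and failed. Three verified transformants guard against a bad clone, while whole-culture extraction, the internal standard and the empty cassette cover product location, recovery and background. Glucose repression should also lift in time, leaving about 32 hours for production.

The harder question is whether your cells will resemble those in the promoter comparison. Cultures growing on ethanol are adapted to it and actively making protein. Yours will build much of their biomass with the gene off, then induce it during the diauxic shift, when growth and translation fall sharply. They will have at most about 10 g/L ethanol, some of which will evaporate, and it may be gone before harvest. The promoter could therefore switch on properly yet deliver only modest amounts of enzyme. A reporter's ranking also cannot tell you how well this plant protein accumulates.

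Would abundant enzyme settle it? Not entirely, because the reductase needs acyl-CoA and NADPH. Fatty acid synthesis tends to slow with growth, and glucose depletion also derepresses β-oxidation, which competes for acyl-CoA. A good enzyme could be short of substrate here and perform well in a fed bioreactor. Your empty cassette would look the same whether the limitation was expression, substrate or catalysis.

So a high titre would be informative, but a low one would not justify exclusion as the trial stands. I would run it with two additions. Measure reductase protein at about 24 and 48 hours, by targeted mass spectrometry or a calibrated immunoblot, and include a reductase known to work in yeast in the same cassette and locus. Exclude your candidate only if it accumulates well and still makes little product while that benchmark succeeds.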